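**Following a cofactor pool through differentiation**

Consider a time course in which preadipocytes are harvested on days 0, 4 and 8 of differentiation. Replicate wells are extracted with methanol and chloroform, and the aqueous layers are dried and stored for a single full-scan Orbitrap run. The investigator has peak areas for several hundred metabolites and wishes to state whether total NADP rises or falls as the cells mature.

Each peak area reflects cellular content, survival during handling, and ionization efficiency. For the labile NADP+ and NADPH, the last two can shift as cell composition changes. A reproducible trend can therefore have the wrong sign, although how often is poorly documented.

Begin by comparing the trend with precursors, pentose phosphate intermediates and products of NADP-dependent reactions. Conflict raises suspicion, while consistency cannot confirm it.

The decisive step is fresh measurement, using about five wells per stage. Replace the medium with cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Because extended acid exposure destroys NADPH, neutralize after three minutes on ice with 9 µL of 15% ammonium bicarbonate per 100 µL. Centrifuge cold and perform targeted LC-MS on harvest day, calibrating each form afresh.

At every stage, add each cofactor separately to the solvent for spare wells to assess recovery and conversion. Recovery must vary far less than the claimed change. Report summed moles per unit protein with confidence intervals, giving these validated values precedence over the survey and noting any discrepancy.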